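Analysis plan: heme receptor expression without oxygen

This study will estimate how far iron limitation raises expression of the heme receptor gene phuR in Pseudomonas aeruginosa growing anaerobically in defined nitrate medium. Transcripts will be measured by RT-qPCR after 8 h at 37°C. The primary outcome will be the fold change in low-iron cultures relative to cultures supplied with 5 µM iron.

The low-iron treatment will be qualified before phuR is analysed. For at least one strain under these conditions, iron omission nearly abolishes growth with minimal PrrF or pvdS induction, while calprotectin in replete medium supports growth and strongly induces both. Unchanged phuR after omission could therefore mean that no starvation response occurred. Because laboratories report differing outcomes, we will compare the treatments locally.

One preculture will seed triplicate replete, iron-omitted and calprotectin cultures at OD600 0.05 in purged, stoppered, acid-washed glass. The calprotectin arm will receive 10 µM human heterodimer in replete medium, and all arms will contain 1 mM calcium. Fold changes will be calculated as 2^(−ΔΔCt), using validated reference genes and the replete arm as calibrator. PrrF, supported by feoB, will determine qualification regardless of growth or cellular iron.

Since calprotectin binds several metals, an additional arm with 5 µM heme will test whether growth recovers and those markers fall. Heme itself regulates phuR, so its reversal will not count as evidence of iron specificity.

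The primary contrast will use omission if it strongly induces PrrF, and calprotectin if that treatment alone does.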